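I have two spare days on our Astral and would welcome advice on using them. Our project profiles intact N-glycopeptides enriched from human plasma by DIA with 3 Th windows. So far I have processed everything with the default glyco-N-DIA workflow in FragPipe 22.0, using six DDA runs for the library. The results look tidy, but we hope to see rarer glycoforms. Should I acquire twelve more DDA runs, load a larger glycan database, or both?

Hold the booking, because neither change can complete that library. The workflow identifies glycans without UniMod identifiers and then leaves them out at export, which can cost nearly half of what you found.

Begin by measuring your own loss. Collapse the accepted DDA results and the library to unique peptide-glycan pairs, and compute exported pairs over identified pairs, in total and for each composition. Look up any composition scoring zero in the builder's UniMod table.

Next, give your existing DIA files straight to Byonic, whose MS1-based precursor assignment offers the best prospect of depth. Use tolerances of 10 ppm for precursors and 20 ppm for fragments, two precursors per scan, and a 1% false discovery rate per run. Check rare glycoforms by their Y ions, since that threshold covers only peptides. MSFragger finds hardly anything when DIA is passed off as DDA, and adding DIA-Umpire yields only around a quarter of Byonic's matches.

For quantification, you could extend the UniMod table. That repair is untested, so recount afterward and confirm that restored glycans receive intensities.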